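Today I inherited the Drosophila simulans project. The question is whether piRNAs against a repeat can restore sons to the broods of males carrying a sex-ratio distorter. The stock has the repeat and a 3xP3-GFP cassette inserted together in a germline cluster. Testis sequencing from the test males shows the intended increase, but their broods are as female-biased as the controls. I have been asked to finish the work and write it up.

I can't interpret this null with GFP still there. Its strong promoter might leave the RNAs countable but inactive, and bigger broods wouldn't reveal that. The precedent is slim, but checking is cheap. I'll remove the cassette with Cre if it has loxP flanks, or by editing otherwise, confirm by PCR that only the repeat remains, and rescore beside matched parental and marked males. I also want the native repeat's RNAs raised independently. Losing Kipferl will count only if replicated testis sequencing shows that it raises them in my simulans genotype.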